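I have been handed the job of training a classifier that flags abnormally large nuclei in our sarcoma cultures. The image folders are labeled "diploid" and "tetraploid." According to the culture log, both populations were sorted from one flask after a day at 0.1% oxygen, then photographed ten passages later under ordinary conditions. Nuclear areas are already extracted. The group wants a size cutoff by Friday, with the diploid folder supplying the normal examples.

A diploid label records DNA content on sorting day, and after severe hypoxia the descendants' nuclei can grow to resemble tetraploid ones. My classifier could thus learn that enlarged is normal. I need passage-ten diploids that never experienced hypoxia, since those should hold their size. I'll set the cutoff at their 95th percentile and score both folders against it. Before assigning training labels, I'll request DNA cytometry on every fraction at passage ten. This drift is known from just one line, so I'll also look for post-sort images to check ours.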